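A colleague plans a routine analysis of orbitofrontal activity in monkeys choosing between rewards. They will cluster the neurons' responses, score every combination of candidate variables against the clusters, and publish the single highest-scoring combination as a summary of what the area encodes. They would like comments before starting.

The ranking is useful within each subset size, but the overall winner shouldn't stand alone. With two-cluster peaks discarded, maximising adjusted mutual information in such recordings keeps roughly half as many variables as regression and names different ones. This is no like-for-like contest, and nobody knows the true number. Any conclusion resting on that number needs both methods tested first on simulated responses with known variables. For this summary, I recommend showing the best combination at every size and taking the working count from prior evidence or regression.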